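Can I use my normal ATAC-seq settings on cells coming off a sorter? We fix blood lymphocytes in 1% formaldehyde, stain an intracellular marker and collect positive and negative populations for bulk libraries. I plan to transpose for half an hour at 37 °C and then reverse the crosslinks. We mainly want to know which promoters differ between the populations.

Try 55 °C for that half hour, without shaking. Although heat lowers transcription start site enrichment in unfixed nuclei, it lifts it roughly 1.5-fold in fixed ones, so your normal setting probably sacrifices promoter signal. Expect more mitochondrial reads and marginally less enhancer coverage in return. CTCF sites might also benefit, but that is uncertain.

This is not established across cell types, so split one sort between the temperatures. Compare peak aggregate start-site coverage divided by coverage 2 kb away, check the mitochondrial cost, and then use one temperature for both populations.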